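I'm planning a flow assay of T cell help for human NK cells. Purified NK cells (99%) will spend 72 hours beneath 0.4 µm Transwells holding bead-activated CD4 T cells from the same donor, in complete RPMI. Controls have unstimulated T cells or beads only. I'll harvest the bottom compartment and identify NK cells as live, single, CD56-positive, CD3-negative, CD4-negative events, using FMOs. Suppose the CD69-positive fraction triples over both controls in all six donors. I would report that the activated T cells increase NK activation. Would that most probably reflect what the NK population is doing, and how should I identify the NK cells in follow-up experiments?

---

I want to know whether activated T cells could change which NK cells fall inside this gate. In direct coculture, conjugates or transferred membrane could give the most engaged NK cells CD3 or CD4 staining and remove them from analysis. A 0.4 µm insert prevents essentially all that contact and retains both T cells and beads. Small vesicles can cross, but I doubt they would deliver enough antigen to push many NK cells out.

Soluble factors will accumulate over 72 hours, so could the NK cells change their own markers? IL-2 tends to maintain or raise CD56, which keeps them within an inclusive CD56-positive gate, although it blurs the bright and dim subsets. Some activated NK cells can express CD4, but I would expect few at this point, and excluding them would more likely shrink the increase than create it.

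Selective survival is another possibility, since the controls receive little cytokine support. It could influence the size of the effect, but CD69 is readily induced by cytokines, and induction is a much simpler explanation for tripling in all six donors. Nutrient consumption by the T cells would tend to weaken the response. The beads-only control addresses bead effects, and at 99% purity there are few contaminating cells to masquerade as responders.

So yes, the result would most probably reflect a real change in the NK population. I would report that activated CD4 T cells increase NK activation, measured by CD69, without direct contact. For follow-up experiments in this format, keep identifying NK cells as live, single, CD56-positive, CD3-negative, CD4-negative events with your FMOs.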